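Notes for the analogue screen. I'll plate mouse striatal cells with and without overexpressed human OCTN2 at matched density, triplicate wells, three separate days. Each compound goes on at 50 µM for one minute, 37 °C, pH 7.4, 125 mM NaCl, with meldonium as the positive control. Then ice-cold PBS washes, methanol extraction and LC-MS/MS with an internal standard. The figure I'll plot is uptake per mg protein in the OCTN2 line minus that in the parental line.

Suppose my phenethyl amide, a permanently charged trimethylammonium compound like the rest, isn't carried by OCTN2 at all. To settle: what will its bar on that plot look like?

If this screen gave you a false hit while meldonium behaved perfectly, the likeliest culprit would be background that meldonium doesn't share. Your phenethyl amide is a greasier cation, so it could stick to membranes or plastic, survive the washes and come off in methanol. LC-MS/MS would count that as uptake, along with any passive entry.

To produce a bar, though, that background has to differ between the lines. You have the same parental cells, matched density, identical handling and protein normalisation, and extra OCTN2 adds very little binding capacity against 50 µM compound. The permanent charge and one-minute exposure also limit diffusion. Sticking could therefore raise both raw values and widen the error bar, but it should subtract out.

The other route is a difference between the lines besides OCTN2, such as membrane potential or an endogenous cation transporter. That would matter if background uptake were large. For example, a 10% mismatch on a background as big as meldonium's net uptake would leave a bar a tenth of its height. Nothing here suggests such a mismatch, and you could check any marginal hit by seeing whether excess carnitine abolishes it.

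Expect the amide's bar to sit at about zero, slightly above or below, with day-to-day scatter spanning zero, while meldonium's is clearly positive. You may well measure plenty of amide in both lines, but your plot shows only the extra uptake that comes with OCTN2 overexpression, and a non-substrate should have essentially none.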